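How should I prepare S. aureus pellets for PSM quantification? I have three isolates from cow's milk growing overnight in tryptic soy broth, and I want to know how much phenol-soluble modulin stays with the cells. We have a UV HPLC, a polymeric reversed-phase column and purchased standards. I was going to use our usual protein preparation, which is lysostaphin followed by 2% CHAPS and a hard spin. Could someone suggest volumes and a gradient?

Leave out the lysostaphin and extract the cells whole. Lysis releases more protein, but the cleared extract contains less PSM than a simple wash. The peptides may adsorb to released proteins or lipids and leave with the debris. That mechanism is unproven, and the size of the loss may differ in your isolates.

1. Pellet 5 ml of culture. Analyze the medium separately, as the surface carries only about 10–20% of recovered PSM and the balance can vary.
2. Vortex the pellet in 300 µl of 6 M guanidine hydrochloride for 10 minutes. It recovers PSM well and is easy on the column. You can use 2% CHAPS, but water and 5 M sodium chloride will not work.
3. Spin for 5 minutes at about 20,000g and dry the supernatant.
4. Extract the residue with 1 ml of 40% acetonitrile and spin again.
5. Dry 800 µl, take it up in 300 µl of water, clarify, and inject 100 µl.
6. Run at 1 ml/min with 0.1% trifluoroacetic acid, reading at 215 nm. Hold 50% acetonitrile for about 32 minutes to separate PSMα1 from δ-toxin, then ramp to 90% over 18 minutes.
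7. Convert each peak to mass with its N-formylated standard. Divide by the culture equivalent injected, which is 5 ml × 0.8 × 1/3 = 1.33 ml.
8. Run equal cell equivalents of wash and lysate on SDS-PAGE. The wash should have fewer bands.

If you need lysis anyway, split a pellet into intact and lysed portions, each with and without a known peptide spike added before centrifugation. Recovery is (spiked result − unspiked result) / amount added. Set the detector range on the intact wash, and re-extract the debris with guanidine to look for missing peptide.

Report your values as extractable surface PSM. Don't label the lysate "total," or subtract the wash from it to get an intracellular figure.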